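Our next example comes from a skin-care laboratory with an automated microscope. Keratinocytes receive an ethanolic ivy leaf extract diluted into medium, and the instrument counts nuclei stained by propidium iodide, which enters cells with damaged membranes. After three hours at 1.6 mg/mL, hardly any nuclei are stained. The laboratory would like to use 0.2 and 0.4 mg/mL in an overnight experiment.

The customary shortcut is to clear the strongest dose and assume weaker ones are gentler. Its flaw is that hydrophobic constituents may precipitate from a concentrated mixture while remaining available to attack membranes in a dilute one. This happens in the medium, so replacing an LDH assay with a microscope offers no protection.

Image a twofold series from 0.025 to 1.6 mg/mL, which includes both working doses. Match the ethanol throughout, and include the overnight exposure, since damage can begin at severalfold lower doses given longer. Using the fraction of cells stained, calculate 100 × (treated − vehicle) / (permeabilised control − vehicle). Keep only doses below the first that exceeds your limit, say 10%, and distrust any recovery above it, whatever a metabolic assay says.

Next, briefly centrifuge cell-free mixtures at low speed and calculate absorbance loss as 100 × (before − after) / before. Rising loss signals precipitation. Evidence for this reversal is narrow and its cause unsettled, so also check that the extract does not dim staining in permeabilised cells.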